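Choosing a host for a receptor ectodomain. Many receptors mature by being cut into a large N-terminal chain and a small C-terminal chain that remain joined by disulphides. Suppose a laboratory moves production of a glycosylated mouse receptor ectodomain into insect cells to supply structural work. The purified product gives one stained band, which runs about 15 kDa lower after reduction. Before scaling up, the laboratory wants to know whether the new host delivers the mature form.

Gel mobility depends on shape and detergent binding as well as mass. Although reduction usually slows single chains, exceptions occur: soluble truncated α2δ-1 can run about 20 kDa lower while mostly uncleaved. Whether this receptor behaves similarly is unknown, so it requires a direct test.

Begin by calculating the small chain's mass from the expected cleavage site, allowing extra for glycans. Then blot reduced and unreduced protein for that chain or a C-terminal tag, using a gel that retains small products. Cleavage transfers the signal to a small band upon reduction. Persistence in the large band reveals uncut precursor.

Next, weigh the same preparation in both states. One starting procedure is 10 mM DTT overnight at 4 °C, followed by desalting and linear-mode MALDI-TOF in sinapinic acid, alongside an untreated portion. Unreduced mass minus reduced mass should approach zero for one chain, or the small chain's mass for processed protein. Glycosylation rules out sequence mass as the reference.

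Agreement identifies the dominant form, though not its exact proportion. Disagreement calls for repeating under denaturing conditions, as unbroken disulphides can disguise cleavage.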